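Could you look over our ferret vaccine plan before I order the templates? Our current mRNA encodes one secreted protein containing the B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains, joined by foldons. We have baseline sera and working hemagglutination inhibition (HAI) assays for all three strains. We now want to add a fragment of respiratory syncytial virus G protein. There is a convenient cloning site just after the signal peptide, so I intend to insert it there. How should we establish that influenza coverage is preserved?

Move the G fragment to the C-terminus before you order. Your convenient site would put it ahead of B HA, and an upstream domain can lower B titers even with flanking foldons and long linkers. B HA may need a free N-terminus to fold properly, although that explanation is untested.

1. Build the chain as signal peptide, B HA, H3, H1, then G fragment. Influenza A HAs remain immunogenic downstream. If you later need a second B HA, have each B lead its own chain, paired with an A HA.

2. Keep whole HA ectodomains, and join antigens with a foldon flanked by glycine-rich linkers. Three foldons in a chain are workable. Default to a long linker, about 37 residues, after each, but expect length to matter much less than order.

3. Transfect cells and confirm that the medium contains full-length protein, for example by western blotting for both terminal antigens.

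4. Immunize ferrets with the candidate alongside a group given your existing fusion, using the same schedule. The ordering evidence is thin, resting on mice and one B/Victoria strain, so both your species and your new antigen need this check. If resources allow, include the G-first version to compare the two ends directly.

5. Measure HAI against all three strains, along with G-binding antibody. Do not skip H3, which can suffer even when its immediate neighbors are unchanged.

6. For each strain, calculate d as the candidate's mean log2 titer minus the control's. The geometric mean titer ratio is 2^d. Find the 95% confidence limits L and U for d, and report 2^L to 2^U. An interval that includes a loss you would find unacceptable leaves preservation unproven.

7. If the addition costs potency even in the last position, keep your original fusion and co-formulate the G fragment as a second mRNA.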